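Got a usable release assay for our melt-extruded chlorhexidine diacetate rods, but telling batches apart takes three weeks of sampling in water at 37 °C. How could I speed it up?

I would raise the temperature first, since that leaves the rest of your working assay intact. Try 45, 50 and 55 °C with three rods each, cut to equal length, in sealed tubes with preheated water and steady shaking. Sample at 1, 3, 6 and 24 hours, then daily. Getting down to several days is a reasonable aim, though the gain depends on your polymer.

The main limit is its glass transition or melting point. Crossing either can change the release mechanism and erase the batch differences you want to see. Stay at about 45 °C or below for PCL, and be cautious with PLA or PLGA, whose glass transitions fall when wet. Heat also promotes chlorhexidine breakdown to 4-chloroaniline, so incubate a drug standard alongside and check it by HPLC if possible.

If heat is unsuitable or too slow, try 10 to 30% ethanol at 37 °C, which swells many polymers, using matched standards. Shorter rods also release faster, but cut faces can hide differences in the surface skin. Extra agitation or more frequent medium changes help mainly when drug is building up around the rods. Avoid saline, phosphate and SDS, which can precipitate chlorhexidine.

Before doing any of this, look at your existing curves. Release at day two or three, or the early slope against the square root of time, may already predict the three week ranking. If early differences are buried in detection noise, a smaller volume may reveal them, provided you keep sink conditions. This shortcut will miss batches that diverge only once erosion begins.

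Validate whichever method you choose on at least three batches with known behaviour, ideally fast, typical and slow, using six rods each. Take the quickest condition that preserves their order and separates them well beyond replicate scatter, then reduce it to two or three time points. Keep the 37 °C test for borderline batches and formulation changes.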